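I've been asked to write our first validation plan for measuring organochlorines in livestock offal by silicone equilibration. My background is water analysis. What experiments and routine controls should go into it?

Build the plan around proving equilibrium, negligible depletion and a reliable conversion to lipid-based concentration. Unlike water, tissue can foul the sampler, decompose and become locally depleted. First define the analytes, tissues and reporting basis, since residue limits may require product weight.

I would include these experiments, with the criteria as starting points:

1. Establish equilibration in each tissue. Sample triplicates over about 1, 3, 7 and 14 days at 4 °C, rolling or relocating the silicone. Confirm that three thicknesses give the same concentration. Lean kidney is likely to be slowest.
2. Keep depletion below 5%. Estimate it as silicone mass divided by the product of lipid mass and the lipid/silicone partition coefficient, K.
3. Obtain partition coefficients for your particular silicone, and check them in spiked oil at your working temperature.
4. Measure lipid uptake in each organ and species, since absorbed lipid carries analyte and inflates results. Uptake may differ twofold or more between organs and cannot be predicted from fat content. Weigh clean, dry samplers on a microbalance before and after exposure, then divide each concentration by (1 + Kf), where f is that sampler's fractional weight gain.
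5. Compare solvent and matrix-matched calibration. Avoid acid cleanup if you need dieldrin or endrin.
6. Measure precision with six replicates at low and high levels on three days, aiming for an RSD of 20% or less.
7. Assess trueness against exhaustive extraction with lipid determination, and a certified reference material if available. Use naturally contaminated tissue, because spikes may distribute differently.
8. Establish quantification limits from blanks and low-level samples, and confirm identity by retention time and ion ratios.
9. Test stability during storage and exposure. Watch for DDT converting to DDD, particularly in liver.

Each batch should include a procedural blank, a silicone blank, a duplicate, a control homogenate, calibration checks and a DDT/endrin inlet breakdown check. Record every sampler's weight gain, using the blanks to check weighing noise. Add labelled surrogates before extraction and aim for 70 to 120% recovery. These only test the extraction, so also run paired thicknesses in about one sample in ten.

Pilot the equilibration first, and freeze plenty of control aliquots for charting. If a tissue spoils before reaching equilibrium, try thinner silicone, then fall back on solvent extraction.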